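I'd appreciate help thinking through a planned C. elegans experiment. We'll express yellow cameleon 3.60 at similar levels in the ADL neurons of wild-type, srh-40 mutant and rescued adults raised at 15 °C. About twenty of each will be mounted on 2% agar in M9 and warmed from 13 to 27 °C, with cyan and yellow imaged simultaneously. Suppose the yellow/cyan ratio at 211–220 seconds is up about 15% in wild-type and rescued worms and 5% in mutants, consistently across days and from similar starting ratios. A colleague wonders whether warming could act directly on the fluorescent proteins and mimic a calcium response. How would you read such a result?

Your colleague's mechanism is physically real. Temperature can change cyan and yellow fluorescence unequally and alter the sensor's calcium affinity, so a 14 °C rise could move the ratio without any change in calcium.

However, all three strains carry the same sensor in the same neuron, at similar expression and starting ratios, and undergo the same warming. A direct thermal effect should therefore be about equal in all of them. It could account for some or all of the mutants' 5%, but to explain the remaining ten percentage points it would have to triple in wild-type worms and again be restored by rescue. That is implausible. Movement or focus drift is similarly unconvincing, since simultaneous ratio imaging cancels much of it and it has little reason to track genotype across days.

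I would read the result as showing that srh-40 is needed for the full warming-evoked calcium response in ADL under these conditions. It does not establish that SRH-40 itself senses temperature, or that the mutants retain a true calcium response. If that residual 5% matters to you, warming worms that express a calcium-insensitive version of the sensor would measure the optical contribution, but your main conclusion does not depend on it.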